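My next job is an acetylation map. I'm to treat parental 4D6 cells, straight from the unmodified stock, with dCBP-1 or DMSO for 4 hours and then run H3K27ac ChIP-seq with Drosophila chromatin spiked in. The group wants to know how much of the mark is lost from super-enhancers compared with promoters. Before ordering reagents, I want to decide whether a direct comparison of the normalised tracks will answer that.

Is there anything I need to equalise beyond the input? There could be if I were pulling down a doxycycline-induced protein. A day of dCBP-1 leaves 4D6 cells with slightly more inducible Gal4DBD-CTT, and a spike-in can't separate the amount of a protein from its tendency to bind. For that sort of ChIP I'd blot both arms and adjust the inducer if they differed.

These are parental cells, though, with no transgene and nothing to induce. The amount of H3K27ac is the very thing I'm asked to measure. If it falls across the genome, that is my result, and forcing the arms to match would erase it. The fly chromatin is there to keep such a global fall visible.

So I'll use equal cell numbers and equal spike-in for each replicate, confirm CBP/p300 degradation, and scale each library by the inverse of its fly read count. Then I'll calculate dCBP-1 to DMSO ratios for super-enhancers and promoters, and report the decreases directly as loss of acetylation.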